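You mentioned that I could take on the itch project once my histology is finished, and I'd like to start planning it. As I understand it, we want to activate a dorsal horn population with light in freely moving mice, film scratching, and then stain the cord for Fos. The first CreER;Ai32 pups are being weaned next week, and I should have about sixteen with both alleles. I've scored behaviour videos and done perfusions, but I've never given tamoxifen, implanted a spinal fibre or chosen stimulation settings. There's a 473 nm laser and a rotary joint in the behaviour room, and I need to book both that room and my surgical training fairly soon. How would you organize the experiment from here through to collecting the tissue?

Book surgical training now and the room for ten to twelve weeks of age, and confirm our approval covers everything. At five weeks, give tamoxifen under supervision (75 mg/kg intraperitoneally, five days), keeping half as separately housed oil controls. Leave at least three weeks before stimulating, because channelrhodopsin accumulates slowly. Practise on cadavers, implant at eight to nine weeks, and allow two weeks' recovery. Go cervical for scratching, since lumbar stimulation mainly evokes biting.

Spike reliability varies, so have someone record our cells in one mouse's cord at 0.1, 2 and 10 Hz first. Habituate to the tether for three days. Pilot two mice with 10 ms pulses at 5 to 10 Hz (slower if spikes failed) in 30 second trains, increasing from 1 to 10 mW at the tip. Film before, during and after, and score blind.

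Several days later, stimulate for 15 minutes and perfuse 90 minutes after onset. Scratching itself induces Fos, so anaesthetize for that session.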